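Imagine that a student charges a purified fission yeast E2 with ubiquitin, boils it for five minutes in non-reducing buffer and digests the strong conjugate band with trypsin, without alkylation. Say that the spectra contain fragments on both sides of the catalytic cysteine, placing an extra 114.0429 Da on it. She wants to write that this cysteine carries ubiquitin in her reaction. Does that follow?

Trypsin cuts attached ubiquitin so that two glycines, adding 114.0429 Da, remain on the acceptor residue. Fragments containing that residue shift by this mass, and the others do not. The position where the shift begins therefore marks the attachment.

Thiols can strip ubiquitin from cysteine, and heat can strip it from serine. Both subtract signal, which matters when a site is missing or its occupancy is being estimated.

Her fragments already locate the remnant, so enough survived, and she claims only its presence. She should report the cysteine as ubiquitinated from these spectra.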